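A gel is meant to show how far two proteins, SpyCatcher and SpyTag, have bonded at a chosen moment. I gather that samples boiled and then stored can overstate it, since leftover partners apparently go on joining, possibly after one regains its shape.

Egg testing has a related trouble. Over weeks in a refrigerator, much of any metronidazole residue vanishes, by an unknown route, and standards added at extraction can't reveal the loss. The common pattern is that a late measurement includes the history of storage.

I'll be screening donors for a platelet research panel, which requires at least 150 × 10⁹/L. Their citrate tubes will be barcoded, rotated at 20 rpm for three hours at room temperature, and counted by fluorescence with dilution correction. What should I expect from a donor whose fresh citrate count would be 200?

My measurement also comes long after the moment I care about, so the starting form has time to disappear. Free platelets correspond to the unjoined proteins, and clumps to the bonded pairs. Because I count what remains, as with the eggs, I'll read low and reject suitable donors.

The size is a fact about platelets. Gentle rotation roughly doubles citrate's three-hour loss to about 30%, so I expect around 140, with wide individual variation. Such a near miss probably means a normal count. Rotated magnesium sulfate would be no better. I'll screen in EDTA, which barely changes, and count citrate immediately for anyone who clumps in EDTA.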